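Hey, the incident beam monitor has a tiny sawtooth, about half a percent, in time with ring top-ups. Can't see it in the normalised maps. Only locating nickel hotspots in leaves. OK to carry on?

Yes, carry on. That sawtooth is normal in top-up mode, because the ring current decays slightly and each injection brings it back up. Half a percent is an ordinary size, and its absence from the normalised maps means the monitor is correcting it properly. Even uncorrected, it would be far too small to create or hide a nickel hotspot.

There's no need to change the dwell, pause for injections or repeat any maps. Just keep normalising as you are, and save the monitor channel with the raw spectra.

I'd only look again if one of these turns up:

- If stripes or bad pixels appear in the normalised maps in time with injections, the beam may be moving briefly. Mask those pixels, or ask the beamline scientist about gating if they become a nuisance.
- If the monitor falls steadily or jumps while the ring current holds its usual pattern, the optics may have drifted, so ask for a quick alignment check.

For finding hotspots, detector dead time matters more than this ripple, particularly if your plants are hyperaccumulators. Check it once on your brightest spot, and if it's above the beamline's usual limit, move the detector back or attenuate the beam. Save the coordinates of the best spots as you go, along with an optical image, so they're easy to find for finer maps. If the leaves are fresh, do those maps promptly, before drying shifts the tissue.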